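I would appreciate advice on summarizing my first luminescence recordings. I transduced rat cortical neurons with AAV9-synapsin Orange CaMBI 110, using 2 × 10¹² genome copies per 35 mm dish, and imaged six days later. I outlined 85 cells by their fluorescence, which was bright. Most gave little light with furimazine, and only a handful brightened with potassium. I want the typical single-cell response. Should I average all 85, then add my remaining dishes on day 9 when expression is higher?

Averaging all 85 would probably understate the response by counting cells whose sensor has stopped working. Too much Orange CaMBI 110 produces puncta, and those cells keep their fluorescence while losing most of their luminescence and their response. Day 9 is likely to be worse.

First, classify the cells from high-magnification fluorescence images, ideally through a colleague who has not seen the traces. Keep the diffuse cells and report the proportion removed. Inspect your remaining dishes today as well.

If puncta dominate, transduce fresh cultures on staggered dates and book day 4 for each, because even day 5 can be too late. Support for that exact day is limited, so track puncta from day 3 and try a lower dose alongside. Record as soon as cells are diffuse and a sister dish measurably brightens with 30 mM potassium.

For each retained cell, fit the unstimulated, background-subtracted signal with an exponential decay to a plateau. Divide the whole background-subtracted trace by that curve and subtract one, then average those responses.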